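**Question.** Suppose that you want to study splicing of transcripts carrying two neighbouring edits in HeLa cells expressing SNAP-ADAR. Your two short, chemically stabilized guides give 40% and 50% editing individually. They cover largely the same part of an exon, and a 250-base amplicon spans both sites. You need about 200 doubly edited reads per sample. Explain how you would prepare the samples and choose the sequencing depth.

**Model answer.** The estimate turns on whether two agents that need one position can both act on the same molecule. If binding were permanent, the first would claim it and double products would be rare. If binding is fleeting and the modification permanent, one molecule can collect both changes. Chemical durability does not distinguish these cases.

Here the agents are guides and the modifications are edits. Assuming permanent occupancy probably underestimates the double product, which would lead to excessive sequencing or to an unnecessary dual-site guide.

Short SNAP-ADAR guides seem to leave once they have edited, so overlap need not prevent them from working together. Prepare the samples by transfecting both in one mix at their validated doses, and sequester residual guides with complementary DNA before reverse transcription.

If the individual yields hold and the sites are independent, 0.4 × 0.5 = 20% of molecules will carry both edits, so about 1,000 reads would supply 200. Independence is an assumption, however, and those bulk yields allow anything from zero to 40%. Sequence about 1,000 individual amplicons from a co-transfected pilot, count the doubly edited reads, and set the final depth from that fraction.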